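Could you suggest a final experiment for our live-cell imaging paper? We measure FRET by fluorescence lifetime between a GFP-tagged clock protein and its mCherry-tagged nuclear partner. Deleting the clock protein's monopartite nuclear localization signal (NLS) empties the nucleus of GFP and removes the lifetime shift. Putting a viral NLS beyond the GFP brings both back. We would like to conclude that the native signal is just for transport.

Your rescue cannot establish that, because one basic motif might substitute for another in binding, however distant. This explanation is untested, but it applies to FRET as much as to pull-downs.

Return to the intact protein, without the viral NLS. Mutate the third residue of the native four-residue core, where importin is least demanding, making one alanine and one gentler substitution. Confirm nuclear localization, then measure lifetimes alongside wild type and the deletion at comparable acceptor levels. Losing FRET while remaining nuclear points to a role beyond transport, which co-immunoprecipitation can corroborate. Unchanged FRET shows only that those substitutions are tolerated.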